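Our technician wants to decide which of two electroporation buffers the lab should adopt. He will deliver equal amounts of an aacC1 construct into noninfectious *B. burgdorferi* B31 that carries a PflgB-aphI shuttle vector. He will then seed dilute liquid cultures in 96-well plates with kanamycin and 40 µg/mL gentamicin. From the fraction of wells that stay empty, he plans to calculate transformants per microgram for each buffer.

Titrate gentamicin against the untransformed recipient first, doubling from 10 to 320 µg/mL at the planned density, medium and duration. B31 carrying that vector can grow at 40 µg/mL, with the cassette the leading suspect, and needs around 80 to stop. His calculation would then count untransformed survivors and could favor whichever buffer kills fewer cells. If the recipient grows at 40, he should try an inhibitory dose of 80 or higher, with a no-DNA plate for each buffer. He should rank the buffers only once those plates stay empty and PCR confirms the positives.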